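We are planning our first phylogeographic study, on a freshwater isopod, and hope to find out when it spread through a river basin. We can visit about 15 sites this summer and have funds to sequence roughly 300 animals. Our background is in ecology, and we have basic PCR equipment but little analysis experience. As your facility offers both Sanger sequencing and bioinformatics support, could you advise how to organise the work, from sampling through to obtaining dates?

I would sequence mitochondrial COI from about 18 animals at each of 15 sites, keeping the remaining budget for repeats and a nuclear check. Expect a broad date, good for separating postglacial from much older spread, but unable to resolve recent centuries.

- Spread the sites across headwaters, main tributaries and the lower river, with two or three in neighbouring basins as possible sources. Collect 25 to 30 animals from several patches per site to avoid siblings, and record coordinates.
- Preserve them in 95% or stronger ethanol, replace it after a day or two, and store them cold. Extract DNA from legs, which avoids gut contents, and keep the bodies as vouchers.
- Pilot 16 to 24 animals from several sites first. Try the standard Folmer primers (LCO1490 and HCO2198), with 35 cycles and annealing near 48 °C, switching to degenerate versions if amplification is poor. Include negative controls, and send us single-band products for sequencing in both directions.
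- Trim, align and translate the reads, then BLAST them. Freshwater isopods often contain cryptic species, and these primers can also amplify Wolbachia. Check any deep split with a nuclear marker such as 28S, and analyse distinct lineages separately.
- Draw a haplotype network in PopART, then calculate diversity, ΦST, Fu's Fs and mismatch distributions in Arlequin. Declining diversity away from one area suggests the direction of spread. Look at the mismatch plots per site and pooled, because the spatial expansion model can pass its fit test while dating only one of two nonzero peaks. If two recur across sites, ask us to help test for mixed lineages or successive expansions before dating.
- Where a single expansion is supported, estimate its age as tau/(2u), with u being the per-site, per-lineage annual rate multiplied by sequence length. Cross-check with a skyline plot in BEAST and report a range of published isopod rates. These methods date population growth, which may differ from arrival.

Allow about six months after fieldwork. Talk to our bioinformatics team before fixing your sites, and use their help mainly for the dating. If the pilot shows almost no variation, or you suspect a recent introduction, the money would be better spent on outsourced SNP genotyping of fewer animals.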